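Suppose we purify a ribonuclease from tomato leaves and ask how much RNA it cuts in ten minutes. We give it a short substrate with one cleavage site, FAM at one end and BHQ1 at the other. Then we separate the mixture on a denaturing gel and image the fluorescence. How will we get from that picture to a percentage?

You might expect uncut RNA to be nearly dark. Yet one 12-nucleotide FAM–BHQ1 probe is over half as bright as its product on a denaturing TBE gel, so ours needs checking. At that brightness, assuming strong quenching understates cleavage, and ignoring quenching overstates it.

We therefore load a time course equally, from zero to plateau, and take unstained, unsaturated, background-subtracted intensities. Product signal gained divided by intact signal lost gives a factor, f. Multiply the intact band, S, by that factor, call the product band P, and report 100 × P/(P + f × S).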